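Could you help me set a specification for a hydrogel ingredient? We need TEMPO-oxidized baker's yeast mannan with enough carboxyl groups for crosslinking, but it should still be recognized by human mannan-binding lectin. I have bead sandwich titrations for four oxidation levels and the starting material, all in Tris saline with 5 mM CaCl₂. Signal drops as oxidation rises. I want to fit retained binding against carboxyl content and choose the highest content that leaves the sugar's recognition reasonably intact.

Hold off on fitting, because 5 mM calcium can make carboxylated mannan look worse than it is, however large the calcium excess, and you could reject usable batches. Rerun all five materials with 5, 30 and 100 mM calcium in every assay step. Calculate retained activity as native concentration divided by batch concentration at equal, unsaturated, blank-subtracted signal. From 30 mM, some of the loss may return, though not all. Fit the values from where they level off, extending the series if necessary. If the gel must work in tissue, also test near 1.2 mM free calcium.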